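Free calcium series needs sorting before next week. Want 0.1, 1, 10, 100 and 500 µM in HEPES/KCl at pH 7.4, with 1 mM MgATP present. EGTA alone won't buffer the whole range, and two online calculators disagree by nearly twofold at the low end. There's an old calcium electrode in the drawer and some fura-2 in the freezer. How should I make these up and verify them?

Use 2 mM EGTA for 0.1 µM, 2 mM dibromo-BAPTA for 1 and 10 µM, and no chelator for 100 and 500 µM. HEDTA is a cheaper choice for the middle pair, but it binds magnesium appreciably. Calculate every total with ATP and magnesium included, since ATP binds calcium too, and keep free magnesium constant.

The calculators probably differ in their constants or pH, ionic strength and temperature settings. Match those, then use one throughout, such as MaxChelator. With EGTA, 0.1 pH unit shifts free calcium about 1.6-fold, so BAPTA is better if pH might drift.

Work in plastic with a commercial CaCl2 standard solution. EGTA is often a few percent under strength, so titrate your stock against that standard. Add fresh ATP, adjust to pH 7.4 last at working temperature, and make up to volume.

Check the 10 to 500 µM solutions with the electrode, after refilling and conditioning it. Calibrate from 10 µM to 1 mM in matching KCl without ATP, expecting about 29 mV per decade. If it's sluggish or shallow, replace the membrane or borrow one.

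Check 0.1 and 1 µM with about 1 µM fura-2 (the salt, not the AM ester), calibrating the 340/380 ratio against standards of matching ionic strength and magnesium. The 1 µM reading will be rougher, as the dye is nearing saturation. Report the measured values.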